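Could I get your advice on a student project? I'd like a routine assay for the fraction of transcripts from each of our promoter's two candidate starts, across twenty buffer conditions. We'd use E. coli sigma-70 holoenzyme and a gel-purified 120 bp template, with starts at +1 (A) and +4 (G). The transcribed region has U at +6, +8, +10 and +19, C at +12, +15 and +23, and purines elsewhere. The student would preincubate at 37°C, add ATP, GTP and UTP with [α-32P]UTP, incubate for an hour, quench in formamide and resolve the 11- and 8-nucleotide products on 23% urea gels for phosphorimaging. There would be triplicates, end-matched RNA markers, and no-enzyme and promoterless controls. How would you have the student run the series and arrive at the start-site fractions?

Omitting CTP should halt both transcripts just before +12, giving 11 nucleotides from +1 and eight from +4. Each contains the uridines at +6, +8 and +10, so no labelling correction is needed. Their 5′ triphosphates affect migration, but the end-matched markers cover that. Does each length belong to only one start, though? That holds if the stop is tight, or if leaked products land at distinct, resolvable lengths. It fails when the stop leaks and two stops are as far apart as the two starts. Here +12 and +15 are three apart, just like +1 and +4, so +4 RNA that slips past the first C becomes an 11-mer too.

Leakage is favoured by CTP contamination, misincorporation and long incubations such as this hour. Purer nucleotides and shorter reactions should reduce it without proving it absent. Its size here is unknown, and since magnesium and pH can affect fidelity, it could masquerade as start switching across the buffers.

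The student should therefore pair each condition with an otherwise identical [γ-32P]GTP reaction, without phosphatase treatment. Only +4 RNA carries that label, so its 11-mer to 8-mer ratio, r, measures the leak. In the body-labelled lane, subtract r times the 8-mer signal from the 11-mer, then divide by the original sum of both bands. That gives the +1 fraction, provided turnover is similar and longer products are negligible.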